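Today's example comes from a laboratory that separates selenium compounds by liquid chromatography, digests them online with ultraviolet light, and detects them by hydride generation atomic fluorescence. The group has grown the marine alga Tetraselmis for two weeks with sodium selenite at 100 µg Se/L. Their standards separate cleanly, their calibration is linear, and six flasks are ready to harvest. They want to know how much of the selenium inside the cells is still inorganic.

Before we trust that detector, ask what will reach it. Selenite from the outside of a cell gives the same fluorescence as selenite from the inside. Some is in the medium between the packed cells, and some clings to their surfaces. Salt water dilutes the first kind but can leave the second, making the alga look worse at converting selenium than it is. So we wash repeatedly, and we put phosphate in every wash, where it probably competes with selenite for surface sites.

Write this down. Make 0.6 M NaCl containing 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, and stand it on ice. Leave out calcium and magnesium, since they can precipitate the phosphate. Spin the culture at 5,700 × g for 20 minutes at 4 °C. Please resist the filter manifold, because glass fiber can leave you with several times more selenite, even with phosphate washing.

Now resuspend the pellet in your cold solution in a 5 mL tube, spin at 3,800 × g for 10 minutes at 4 °C, and draw off the liquid. Do that three times altogether, then put the pellet straight into liquid nitrogen.

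How will you know it worked? A clean last rinse won't tell you, because whatever stays stuck never enters the rinse. You have to look in the extracts. Divide a pooled culture among one, two and three washes, with and without phosphate. Express each peak per cell, and check selenite by standard addition. You want selenite to level off while the organic compounds stay put. If selenite keeps dropping, try a fourth wash. If the organics drop too, you may be losing or damaging cells, so adjust the salinity or spin.

Call what remains putative, wash-resistant selenite, as you have proved neither its identity nor its location. These settings have little testing behind them, so recheck them, especially for fragile, calcified or freshwater cells, and match the wash to your medium's osmolality.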